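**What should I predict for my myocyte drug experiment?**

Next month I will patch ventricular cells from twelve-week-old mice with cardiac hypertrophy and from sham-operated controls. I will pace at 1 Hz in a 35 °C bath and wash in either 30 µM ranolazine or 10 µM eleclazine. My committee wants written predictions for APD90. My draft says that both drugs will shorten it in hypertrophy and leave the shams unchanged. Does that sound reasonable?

An APD90 value arises from the competition between inward and outward currents, so a drug that reduces both can move it either way. That calls for two edits to your draft.

First, predict that ranolazine will prolong APD90. It does suppress late sodium current, but in mouse myocytes at 30 µM something else evidently wins. People often dismiss this possibility because mice hardly use IKr, yet that only eliminates one candidate. The responsible target remains unidentified.

Second, predict that eleclazine will shorten APD90 in the shams too. It is the more selective compound, and the small late current of healthy cells seems large enough to matter. Make it your main test, and don't assume a larger percentage response in hypertrophy.

For analysis, take 100 × (APD90 on drug − APD90 before)/APD90 before, cell by cell. Run vehicle on the same schedule to catch drift, and check in voltage clamp that both doses reduce late current.

Promise your committee only directions until you have pilot data. The evidence base is small, and your hypertrophy model needs its own check.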